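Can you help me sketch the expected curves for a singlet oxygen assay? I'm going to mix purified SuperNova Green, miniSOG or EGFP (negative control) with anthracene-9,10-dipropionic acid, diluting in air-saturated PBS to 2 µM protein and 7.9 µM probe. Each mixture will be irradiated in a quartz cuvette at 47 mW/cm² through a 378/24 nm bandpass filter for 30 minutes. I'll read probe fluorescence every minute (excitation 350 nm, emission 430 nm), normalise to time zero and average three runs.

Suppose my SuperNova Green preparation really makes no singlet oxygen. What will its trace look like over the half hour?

The probe loses fluorescence when singlet oxygen converts it to an endoperoxide, so a flat trace would require that nothing else in the cuvette drives that reaction. But your filter passes about 366–390 nm, directly over one of the anthracene's main absorption bands. The excited probe can itself generate singlet oxygen in aerated buffer and be consumed by it.

The exposure is large, about 85 J/cm² over 30 minutes. With an extinction coefficient of roughly 10,000 M⁻¹ cm⁻¹, each molecule in the beam is excited several thousand times, so even one bleaching event per ten thousand excitations would remove a substantial fraction. At 2 µM, the protein provides almost no shielding.

Include a probe-only cuvette, and preferably irradiate near 440–450 nm, where SuperNova Green and miniSOG absorb well and the probe barely does. Only loss beyond the controls indicates protein-generated singlet oxygen.

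With your present filter, sketch SuperNova Green falling substantially from 1.0 and gradually flattening, roughly overlapping EGFP and probe alone. MiniSOG should fall somewhat faster, though the shared bleaching may obscure the gap.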